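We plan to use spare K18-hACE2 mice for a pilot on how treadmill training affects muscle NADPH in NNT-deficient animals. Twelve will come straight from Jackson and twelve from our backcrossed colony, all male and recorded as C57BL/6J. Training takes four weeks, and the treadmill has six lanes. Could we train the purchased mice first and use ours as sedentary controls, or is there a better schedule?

Your schedule treats two branches of a once-hybrid line as interchangeable. Branches with different breeding histories can retain different pieces of their original ancestry while keeping identical cage cards.

This line's founders were part SJL/J, a strain with working Nnt, which is probably why the gene still turns up intact. Your runners could be carriers while most controls are deficient. An inherited difference might then pass for a training effect, in animals that were never deficient at all.

You cannot assume the deletion in either source. A whole Jackson-derived cohort can carry intact Nnt, and an in-house backcrossed colony need not be uniform.

Put genotyping first on the calendar. Test ear punches from all twenty-four by PCR for both alleles, and count only deletion homozygotes toward your sample size. Randomise those to training or rest within each source, and run both treatments concurrently. If too few qualify, allow time to breed from two verified deletion homozygotes, whose offspring will need no individual Nnt test.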